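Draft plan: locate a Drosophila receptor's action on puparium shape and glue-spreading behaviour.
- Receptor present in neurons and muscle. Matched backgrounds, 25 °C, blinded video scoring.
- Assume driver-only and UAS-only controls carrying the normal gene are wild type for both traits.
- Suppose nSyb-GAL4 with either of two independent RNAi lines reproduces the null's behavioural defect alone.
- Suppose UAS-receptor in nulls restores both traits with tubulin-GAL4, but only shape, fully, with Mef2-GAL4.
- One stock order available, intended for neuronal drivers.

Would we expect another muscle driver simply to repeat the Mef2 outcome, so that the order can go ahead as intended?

Two independent RNAi lines giving the same behavioural defect make an off-target explanation unlikely, and their effect with nSyb-GAL4 fits the failure of Mef2-GAL4 to restore behaviour. Tubulin rescue shows that the construct can supply both functions. Matched backgrounds, a common temperature and blinded scoring remove the obvious incidental differences, so the case for pursuing neurons looks good.

Another muscle driver could differ from Mef2 in strength, timing or expression elsewhere. Weak muscle expression is an unattractive explanation for the remaining behavioural defect, given that neuronal knockdown is enough to produce it. Mef2-GAL4 can also be active in some neurons, but normal shape after neuronal knockdown argues against those cells explaining the shape rescue, although knockdown may be incomplete.

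The rescued animals also differ from plain nulls by carrying the UAS-receptor insertion itself. Such insertions can express a little without GAL4, and a little receptor may be sufficient. If shape needs less receptor than behaviour does, leak would restore shape in both rescue crosses, while tubulin would additionally restore behaviour. That is exactly the supposed pattern, with no contribution from Mef2 required. The listed UAS-only controls cannot reveal this, because they carry the normal gene and would look wild type either way.

So I would expect a second muscle driver to repeat the outcome, but it would do so whether the rescue came from muscle or from leak. Buying it would leave that risk untouched, whereas the existing stocks can resolve it.

I would score shape in nulls carrying UAS-receptor without any driver, alongside plain nulls and the Mef2 rescue. If they remain mutant, the rescue depends on the driver and the muscle interpretation stands. If their shape is substantially restored, I would set that rescue aside and test the muscle requirement with Mef2-GAL4 and the two RNAi lines already in hand. Neither outcome needs a new muscle stock, so the order can go to neuronal drivers.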